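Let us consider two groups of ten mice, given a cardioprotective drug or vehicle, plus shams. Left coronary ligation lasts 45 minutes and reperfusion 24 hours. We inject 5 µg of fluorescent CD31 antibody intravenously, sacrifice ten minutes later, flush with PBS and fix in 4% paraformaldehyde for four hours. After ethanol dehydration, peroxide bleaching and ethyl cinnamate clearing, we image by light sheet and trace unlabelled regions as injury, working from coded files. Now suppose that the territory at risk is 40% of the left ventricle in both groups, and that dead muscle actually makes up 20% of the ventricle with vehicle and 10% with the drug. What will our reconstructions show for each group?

The antibody marks vessels that are perfused and still carry endothelial CD31 during those last ten minutes, so the question is where such vessels remain at 24 hours. If the artery were still tied, the whole territory at risk would be dark and both groups would read 40%. Your artery has been open for a day, however, and salvaged muscle has working capillaries. It should label, leaving gaps where the microvasculature has failed.

The main risk is that failed vessels and dead muscle are different things. Myocytes die sooner than endothelium, and an infarct's rim can retain perfused capillaries, making the gap smaller than the infarct. This matters most after brief ischaemia or early in reperfusion. Forty-five minutes is a severe insult for a mouse heart, and over the following day endothelial death, swelling and neutrophil plugging spread through much of the necrotic zone. I would therefore expect a modest underestimate. To erase your twofold difference, the dark fraction of the infarct would have to be twice as large with the drug as with vehicle, and nothing here suggests that. A drug that separately protects vessels could exaggerate the benefit, but that would be an additional property you haven't proposed.

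False gaps from poor labelling or processing are less worrying. Luminal CD31 is immediately accessible, the antibody is fixed in place, and suitable synthetic dyes tolerate ethanol and ethyl cinnamate. Excessive bleaching or poor light penetration would also show up in your shams.

Your reconstructions should show unlabelled volumes of roughly 20% of the left ventricle with vehicle and 10% with the drug, probably somewhat below each figure, and essentially none in shams. The approximate halving should be visible, while the 40% territory at risk will not be outlined. Report the measurement as vascular injury volume, and calibrate it against TTC or histology if you need absolute necrotic volumes.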